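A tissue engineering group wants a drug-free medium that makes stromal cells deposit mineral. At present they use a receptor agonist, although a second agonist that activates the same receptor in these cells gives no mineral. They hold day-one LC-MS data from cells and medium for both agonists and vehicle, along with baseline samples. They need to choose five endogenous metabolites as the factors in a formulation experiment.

The natural first move is to take the five largest cellular increases. Consider, however, how those numbers arise. For a cellular amount C,

dC/dt = synthesis + uptake − consumption − export.

If treatment raises export more than supply, C falls even as the cells deliver more signal to their neighbors. The sign of the change therefore cannot predict what supplementation will do.

An exported amount E raises the medium concentration by E/V. Because the medium volume V is commonly hundreds of times the cell volume or more, the peak may never enter the processed table.

Finally, write each response as shared effects plus effects peculiar to that agonist. The second agonist shows that shared effects are insufficient for mineralization, whatever their size.

The procedure follows. Remove medium ingredients and vehicle-shared changes. By ANOVA and Tukey's test, favor metabolites moved either way by the mineralizing agonist against both controls, with the controls resembling each other. Integrate candidates in the raw medium data without a threshold, promoting risers and keeping nondetects.

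This reasoning shows what is possible, but experimental support is sparse. Confirm mineralization and viability across doses before fixing the five factors.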